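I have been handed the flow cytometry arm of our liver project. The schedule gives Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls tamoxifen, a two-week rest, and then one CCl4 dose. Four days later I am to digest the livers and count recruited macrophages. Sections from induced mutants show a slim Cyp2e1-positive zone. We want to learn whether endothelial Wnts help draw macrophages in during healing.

Most people would compare counts and call a shortfall defective recruitment. But deleting endothelial Wls beforehand can prevent detectable injury despite residual Cyp2e1, leaving macrophages nothing to respond to. I will instead give CCl4 first and follow it with three daily tamoxifen doses, keeping groups without CCl4 for both genotypes. Before interpreting counts, I will confirm comparable day 2 ALT/AST and comparable necrosis in a piece saved from each liver. Staining for Cyp2e1 cannot replace those measurements, since other zonation mutants can have reduced or unchanged injury.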